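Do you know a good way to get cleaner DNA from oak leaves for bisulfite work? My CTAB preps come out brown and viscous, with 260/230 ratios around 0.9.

I'd add a sorbitol wash before lysis and use high-salt CTAB with PVP. The brown color is oxidized polyphenols and the viscosity is mostly polysaccharide, and both are easier to remove before they precipitate with the DNA.

1. Grind 50 to 100 mg of young leaf in liquid nitrogen without letting it thaw. Overloading is a common cause of dirty preps.
2. Wash the powder in 1.5 mL of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 1% PVP-40, with 1% fresh beta-mercaptoethanol. Spin at 5,000 g for 5 minutes and repeat until the supernatant is no longer slimy.
3. Lyse at 65 °C for 30 to 45 minutes in 800 µL of 3% CTAB, 100 mM Tris pH 8, 20 mM EDTA, 2 M NaCl, 2% PVP-40 and 2% beta-mercaptoethanol, working in a hood.
4. Extract twice with 24:1 chloroform and isoamyl alcohol, treating with RNase A for 20 minutes at 37 °C between extractions.
5. Add half a volume of 5 M NaCl, then 0.7 volumes of room-temperature isopropanol, and spin after 10 minutes. Long, cold precipitations bring down more contaminants.
6. Wash twice with 70% ethanol and dissolve in low-EDTA TE.

Aim for a colorless solution with a 260/230 above about 1.8, and quantify by Qubit, since these contaminants inflate absorbance. Existing preps can often be rescued with an inhibitor-removal column, though deeply brown DNA is better re-extracted. For many samples, the DNeasy Plant Pro kit is a convenient alternative, and for stubborn mature leaves, isolating nuclei first is the best fallback.

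Keep leaf age consistent, because it affects methylation. Trial 200 to 500 ng from a few preps first, checking conversion with a chloroplast region or an unmethylated lambda spike, since plants have real non-CpG methylation that can be mistaken for conversion failure.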